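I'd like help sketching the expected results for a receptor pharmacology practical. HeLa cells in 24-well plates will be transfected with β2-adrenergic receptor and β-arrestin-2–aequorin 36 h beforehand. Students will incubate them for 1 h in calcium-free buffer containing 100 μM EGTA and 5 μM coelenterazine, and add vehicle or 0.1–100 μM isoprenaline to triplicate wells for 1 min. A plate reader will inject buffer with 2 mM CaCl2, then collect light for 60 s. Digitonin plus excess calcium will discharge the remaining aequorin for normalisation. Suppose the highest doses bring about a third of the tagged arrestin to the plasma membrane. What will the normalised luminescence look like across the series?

After an hour in EGTA, restoring calcium produces a brief influx. Bulk cytosolic calcium should reach roughly a micromolar or less, while the layer beneath the plasma membrane reaches several micromolar or more. Aequorin's emission rises with roughly the second to third power of calcium over this range.

Would the two-thirds of arrestin left in the cytosol drown out the recruited third? Even a threefold calcium difference makes each recruited molecule about ten or more times brighter, raising the initial emission roughly fourfold, so the shift should be easy to see. The integrated increase will be smaller as the gradient fades and membrane aequorin is consumed. Dividing by total light, including the digitonin discharge, corrects for cell number and expression.

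Sketch a small transient for vehicle and progressively taller ones with isoprenaline, each peaking within seconds to tens of seconds and then declining. Against log dose, normalised luminescence should rise to a plateau, plausibly a few times vehicle, by roughly 1–10 μM. The 0.1 μM wells may already be partway up the curve.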